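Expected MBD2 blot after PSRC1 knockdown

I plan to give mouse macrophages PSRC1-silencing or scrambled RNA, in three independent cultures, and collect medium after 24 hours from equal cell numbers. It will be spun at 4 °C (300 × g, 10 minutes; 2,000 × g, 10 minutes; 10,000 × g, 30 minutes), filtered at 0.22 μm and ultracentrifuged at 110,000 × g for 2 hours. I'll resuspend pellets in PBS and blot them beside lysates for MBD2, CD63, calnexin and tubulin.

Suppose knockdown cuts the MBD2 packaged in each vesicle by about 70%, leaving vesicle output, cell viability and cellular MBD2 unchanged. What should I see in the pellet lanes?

I expect this spin sequence to remove cells and large debris and then collect small vesicles. With equal cell numbers and unchanged output, equal shares of each pellet should contain similar numbers of vesicles.

Could MBD2 outside the vesicles blur the result? It binds chromatin, so fragments from dead cells might co-pellet or stick to vesicle surfaces. If that supplied half the control signal, a 70% fall would look like 35%. But free MBD2 is too small to pellet efficiently, the clearing spins and filter remove most nuclear debris, and nothing here suggests substantial cell death. I would expect a small background at most. Protease protection with and without detergent would formally establish that the protein is inside, but my prediction doesn't depend on doing it.

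So I should see a clearly weaker MBD2 band in the knockdown pellets, at roughly 30% of the scrambled control, or slightly more with some background. CD63 should be similar between groups, calnexin should be absent or very faint, and tubulin should be weak relative to lysates and unchanged by knockdown. The lysates should show equal MBD2, consistent with reduced packaging.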